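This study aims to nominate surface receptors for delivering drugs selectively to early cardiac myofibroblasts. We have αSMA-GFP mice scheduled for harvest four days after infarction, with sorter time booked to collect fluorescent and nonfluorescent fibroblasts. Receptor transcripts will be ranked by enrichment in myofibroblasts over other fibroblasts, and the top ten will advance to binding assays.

Rankings will use fractions sorted on αSMA protein. At day 4, GFP is usually right when present but can miss four fifths of αSMA-positive cells, making selective receptors appear shared with the comparator. Because support for that estimate is limited, we will first co-stain both proteins and measure agreement in each direction. We will then fix, permeabilize and antibody-stain fibroblasts with RNase inhibitors, taking cells negative for both signals as the reference. If RNA quality fails, we will validate GFP sorting at day 10, when agreement should exceed 90%, and restrict nominations to that stage.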